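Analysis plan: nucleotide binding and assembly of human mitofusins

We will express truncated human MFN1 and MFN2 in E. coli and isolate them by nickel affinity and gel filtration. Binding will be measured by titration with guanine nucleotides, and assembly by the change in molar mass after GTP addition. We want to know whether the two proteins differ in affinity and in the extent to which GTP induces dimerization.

Starting material. The comparison requires both proteins to begin as empty monomers. In conventional buffers containing 400 mM NaCl and 5 mM MgCl₂, MFN2 retains GTP or GDP from the host and is largely dimeric before any addition. It releases GDP slowly, and its dimers outlast hydrolysis, presumably hindering exchange further. Such material would distort the binding curves and understate induced assembly, so a difference in starting state could be mistaken for a difference in function.

Preparation. MFN2 lysis and all Ni-NTA steps will use 1 M NaCl at pH 7.5 without magnesium. The eluate will be dialyzed overnight against 800 mM NaCl, with magnesium also excluded from dialysis and tag removal. Magnesium will first appear in the gel filtration buffer, consisting of 20 mM HEPES at pH 7.5, 150 mM NaCl, 5 mM MgCl₂ and 1 mM DTT. Truncated human MFN1 does not require stripping and will be purified conventionally into the same final buffer.

Batch acceptance. A known quantity of each batch will be denatured, and the liberated GDP and GTP will be quantified against standards by HPLC at 254 nm. An untreated portion will be examined by gel filtration with light scattering. Both tests are required because stripped MFN2 remains monomeric on binding GDP. Any ortholog or full-length construct added later will be tested after its usual purification, with the MFN2 procedure tried first if nucleotide is detected.

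Fitting. Affinity and apparent site number will both be fitted. Stripped MFN2 can display as little as roughly half a site per molecule, so a low value will not by itself be interpreted as residual nucleotide. Assembly will be reported relative to each batch's own baseline without added nucleotide.

Only batches that are both monomeric and free of nucleotide will enter the comparison, and any others will be prepared again.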